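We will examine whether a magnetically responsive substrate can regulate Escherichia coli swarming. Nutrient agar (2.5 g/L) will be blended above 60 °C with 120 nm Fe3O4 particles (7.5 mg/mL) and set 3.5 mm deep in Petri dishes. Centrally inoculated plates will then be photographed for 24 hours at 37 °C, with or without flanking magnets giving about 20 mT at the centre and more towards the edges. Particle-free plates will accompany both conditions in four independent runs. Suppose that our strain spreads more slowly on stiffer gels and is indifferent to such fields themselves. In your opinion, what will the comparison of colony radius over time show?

The field strengthens towards the edges of the dish, and magnetite is drawn up a field gradient. Since agar this soft has pores large enough for bacteria to swim through, it is reasonable to ask whether the particles could move outwards and change the substrate during the run.

For that to affect the comparison, a substantial share would have to travel millimetres to centimetres. Even in free water, a 120 nm particle would diffuse only about a millimetre in a day, and diffusion cannot make a uniform distribution uneven. Assuming a gradient of roughly 1 T/m, the magnetic pull is of the order of 0.0001 pN per particle. That could produce some millimetres of daily drift in plain liquid, but it is far too weak to drag a snagged particle through agar fibres. Magnetite also readily forms clusters in nutrient medium, and these become enmeshed as the gel sets. The field encourages further clustering. Local rearrangement is therefore likely, but bulk redistribution across the region the colony covers is not.

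The enmeshed particles instead become magnetised and attract their neighbours, loading the network and tending to stiffen it. Because the strain spreads more slowly on stiffer gels and does not respond to the field itself, I expect the radius to increase more slowly on particle-containing plates with magnets than on those without. The curves should start together and separate once spreading begins. The gap may be modest, since the particles occupy only about 0.15% of the volume, and it will be clearest before any colony reaches the wall.

The particle-free plates should give overlapping curves with and without magnets. A slowdown confined to plates with both particles and field, repeated across the four runs, would support magnetic control of spreading through the substrate.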